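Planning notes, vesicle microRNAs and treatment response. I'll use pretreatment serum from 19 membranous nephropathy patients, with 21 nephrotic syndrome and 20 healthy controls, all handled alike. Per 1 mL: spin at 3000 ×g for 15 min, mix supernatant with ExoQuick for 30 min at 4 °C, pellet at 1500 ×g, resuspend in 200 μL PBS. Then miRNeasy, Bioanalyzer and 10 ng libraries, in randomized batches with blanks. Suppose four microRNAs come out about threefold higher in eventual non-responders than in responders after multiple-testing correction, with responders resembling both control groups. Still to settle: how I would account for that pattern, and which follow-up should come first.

The first question is what the pellet contains. Serum holds very roughly 10¹⁰ vesicles per mL against 10¹⁵ LDL particles, and ExoQuick collects some lipoprotein and protein-bound microRNA too. Nephrotic disease can double or triple lipoprotein levels, which is comparable to the observed effect. However, the nephrotic controls resemble healthy people, so nephrosis alone is a poor explanation. It remains credible only if non-responders had appreciably worse proteinuria, lipids or kidney function than the other patients, which baseline records can show.

Fragments of Golgi and other intracellular membranes could also survive 3000 ×g and precipitate. To produce a threefold rise, though, debris would have to contribute twice the usual total of these four microRNAs, selectively in non-responders. With identical handling before outcomes were known, that is unlikely. Platelet release and haemolysis are larger sources, and their characteristic microRNAs, such as miR-223 and miR-451a, can be checked in the existing reads. Debris limits the claim of vesicular origin more than it threatens the association.

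RNA supply could also run short. One mL may yield only a few to a few tens of nanograms, near the limit of reliable Bioanalyzer quantification, so some libraries may receive less than 10 ng. This would mainly add noise to rare species. With randomized batches, it should not create a group difference unless yield itself tracks response.

The best reading is that the four microRNAs are candidate pretreatment markers of non-response, possibly marking a more active or biologically distinct subgroup, rather than markers of membranous nephropathy generally. They are not yet shown to cause resistance or to travel in vesicles. With only about nine or ten patients per outcome at best, the threefold estimate will probably shrink. The first follow-up should be targeted RT-qPCR in independent pretreatment sera, testing whether they add information beyond proteinuria, eGFR and anti-PLA2R titre. Size-exclusion fractionation and RNase protection can then identify the carrier.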